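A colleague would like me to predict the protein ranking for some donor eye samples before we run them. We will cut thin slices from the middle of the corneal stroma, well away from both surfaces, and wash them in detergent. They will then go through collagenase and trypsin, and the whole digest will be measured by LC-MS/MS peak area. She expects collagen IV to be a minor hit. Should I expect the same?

I remember that this forecast goes wrong for isolated retinal vascular basement membranes. In that material, collagen IV stays among the leading components after collagenase and trypsin as long as the whole digest is analyzed. Our enzymes and handling will be much the same, so it is worth asking whether the starting material is too.

It is not. These slices come from the middle of the stroma, which has no blood vessels and consists mostly of fibrillar collagen, chiefly type I. The cornea's basement membranes lie beneath the epithelium and at Descemet's membrane, and our cuts avoid both. Very little basement membrane will enter the tube, and a minor collagen IV hit is natural in such a sample. Keeping every drop of digest cannot make a scarce protein abundant.

I will therefore digest the slices as planned, search with trypsin specificity, and rank the matrix proteins by peak area. I will tell her that I also expect little collagen IV, and that a weak hit will be no reason to change the protocol.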